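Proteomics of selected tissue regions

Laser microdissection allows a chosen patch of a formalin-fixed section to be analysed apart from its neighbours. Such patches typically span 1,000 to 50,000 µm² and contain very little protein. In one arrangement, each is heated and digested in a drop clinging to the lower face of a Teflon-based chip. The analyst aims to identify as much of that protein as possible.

Make each drop from about 13 µL of 25 mM triethylammonium bicarbonate, with no surfactant. Habit suggests that a trace of dodecyl maltoside should improve recovery, but here protein and peptide counts are generally greatest without it and decrease with dose. Limited contact with Teflon probably already does the surfactant's job. This advice does not cover tubes, ordinary plates or nanolitre single-cell work. The evidence across laboratories is also inconsistent, so test your own tissue with and without the additive, using five or more comparable patches for each.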